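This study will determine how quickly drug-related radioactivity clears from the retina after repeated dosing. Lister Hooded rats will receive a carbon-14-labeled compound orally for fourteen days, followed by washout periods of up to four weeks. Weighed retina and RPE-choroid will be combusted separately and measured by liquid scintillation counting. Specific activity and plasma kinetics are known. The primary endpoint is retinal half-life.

Half-life will be calculated as ln(2)/k, where k is the terminal elimination rate constant, using retinas from briefly fixed eyes. Fresh dissection leaves adherent pigment whose bound label could mimic slow retinal clearance. Staff will therefore aspirate ocular fluids before enucleation, hold globes in 10% neutral buffered formalin for 90 minutes, and then separate the layers, verifying purity histologically. Because retention is established for few compounds, satellite animals will provide fixed and fresh contralateral eyes for comparing combined posterior tissue. That comparison cannot rule out redistribution or loss specifically from retina.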